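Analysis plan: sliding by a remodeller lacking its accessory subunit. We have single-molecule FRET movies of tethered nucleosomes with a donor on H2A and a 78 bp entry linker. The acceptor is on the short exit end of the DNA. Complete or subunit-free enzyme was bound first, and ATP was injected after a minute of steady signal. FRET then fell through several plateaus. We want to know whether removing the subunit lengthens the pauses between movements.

Label position determines whether these traces can be read directly. A dye on entering DNA may resist passage into the core, giving rises and resets that are really failed attempts. Reports of this are mixed, and anyone using that layout should check it against unlabelled nucleosomes on a sliding gel. Our acceptor is on the exit end and travels away from the core, so that obstruction does not arise. The decline also starts from a steady, enzyme-bound baseline when ATP arrives. We will therefore read it as sliding and use the standard dwell-time analysis.

1. Select molecules with one donor and one acceptor. Use starting FRET to separate the octamer labelling classes, and analyse the class with the donor nearer the acceptor.
2. Correct intensities for background, leakage and detection efficiency. Calculate FRET as acceptor intensity divided by the sum of donor and acceptor intensities.
3. Remove blinking intervals and end each trace at the first bleaching event, so that a dark acceptor is not scored as movement.
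4. Take each molecule's mean FRET before ATP injection as its baseline. Locate subsequent plateaus with a step-finding algorithm, using identical settings for both enzymes.
5. Measure the wait before the first step separately from the pauses between steps. Stop scoring when FRET becomes too low to resolve further movement, and treat pauses cut short by bleaching as censored.
6. Plot pause survival curves for each enzyme at matched ATP concentration and temperature. Report the ratio of median pause durations, with a confidence interval obtained by resampling independent experiments and the molecules within them.

If pauses are reliably longer without the subunit, we will conclude that it speeds progress between steps under these conditions. No redesign of the substrate is needed.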